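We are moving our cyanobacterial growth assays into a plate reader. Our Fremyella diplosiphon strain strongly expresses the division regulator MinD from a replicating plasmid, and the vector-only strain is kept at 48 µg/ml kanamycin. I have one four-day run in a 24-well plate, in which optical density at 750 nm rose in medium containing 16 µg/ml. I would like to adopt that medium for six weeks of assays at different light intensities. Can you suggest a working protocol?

A rising curve like yours arises whenever biomass accumulates during the first few generations, which can happen even in a medium that will eventually kill the strain. With continued selection, cells carrying more plasmid are probably favored, and a dosage-sensitive protein can then reach lethal levels. One run can therefore suggest a dose about four times too high. The lasting limit may be near a tenth of the vector-only dose, well below your 16 µg/ml.

I would establish the medium as follows.

1. Put a stock flask at one fifteenth of the vector-only concentration now. For you, that is 3.2 µg/ml. Keep a second near 2 µg/ml.
2. Fill rows of six wells with 48, 24, 12, 6, 3 and 1.5 µg/ml. Inoculate separate rows with the MinD strain, the vector-only strain and the plasmid-free parent.
3. Once they have grown, dilute each well into fresh medium of the same concentration. Do this several times, and draw no conclusion from the first plate.
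4. Whenever you transfer, spin an aliquot in a tube and view the liquid against white paper. Blue or pink color means that broken cells have released phycobiliproteins. Your 750 nm reading measures scattering and will miss these pigments.
5. Adopt a concentration that gives regrowth every round, shows no pigment release and maintains the plasmid.
6. Look at the parent's row. If it grows at your chosen concentration, selection is weak. Restart assays from early-passage stocks and test for the plasmid regularly, leaving the dose low.
7. Blot for MinD against the vector-only strain, and use the same final medium for both throughout the light experiments.

The tenfold guide comes largely from experience with BolA, and the copy-number explanation has not been measured directly. MinD may have a different threshold, which these serial plates will reveal. Repeat them if you change host background.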